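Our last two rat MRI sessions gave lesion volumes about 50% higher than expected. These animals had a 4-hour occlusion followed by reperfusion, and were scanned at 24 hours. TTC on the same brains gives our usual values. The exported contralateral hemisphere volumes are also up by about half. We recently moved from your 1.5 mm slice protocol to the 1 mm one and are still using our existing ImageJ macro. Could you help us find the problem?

Your macro is almost certainly still using a 1.5 mm slice thickness. Applied to 1 mm slices, that inflates every volume by exactly 50%, which fits both the enlarged contralateral hemisphere and the normal TTC. Edema would not enlarge the healthy side like that.

1. Search the macro for 1.5, including any setVoxelSize call, and check the voxel depth under Image > Properties before and after running it.
2. Confirm the slice spacing in the scanner header. The multiplier should be thickness plus any gap.
3. Sum one brain's contralateral areas by hand and multiply by that spacing. You should get your usual volume.
4. Fix the macro, ideally so it reads and prints the spacing for each scan, and rerun both sessions. If both protocols had no gap, multiplying the exported volumes by two-thirds gives the same result.

If the depth is already correct, compare the pixel width and height with field of view divided by matrix size, in case those changed with the protocol too.

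You shouldn't need to rescan, and lesion volume as a percentage of the hemisphere is unaffected by this error. Before reusing the macro, check that any fixed slice range still covers the whole lesion, since you now need more slices to span it.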